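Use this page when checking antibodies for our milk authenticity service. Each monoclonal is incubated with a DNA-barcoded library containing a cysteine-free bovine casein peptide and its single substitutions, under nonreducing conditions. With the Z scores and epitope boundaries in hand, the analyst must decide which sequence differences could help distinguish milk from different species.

Most analysts would first pick the lowest-scoring variants, but these may retain every antibody contact.

1. Assess cysteine variants separately, because a lone cysteine generally reduces enrichment anywhere instead of boosting capture through dimers.
2. Calculate their median Z relative to wild type across the flanks, because the supporting evidence is sparse and the penalty needs local measurement.
3. Chart the other flanking scores, because context can push them well up or down without a pattern by residue.
4. Prioritise epitope positions where most replacements eliminate binding, because isolated drops do not establish specificity.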